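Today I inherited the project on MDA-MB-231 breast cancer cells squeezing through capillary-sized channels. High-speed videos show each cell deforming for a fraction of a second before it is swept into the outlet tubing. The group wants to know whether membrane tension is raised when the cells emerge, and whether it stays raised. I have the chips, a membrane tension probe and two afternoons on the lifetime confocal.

A raised Flipper-TR lifetime can outlast paraformaldehyde fixation, provided the cell was stained alive and fixed before it relaxed. That suits these cells, which could recover while I waited for them to settle.

So the probe goes on before the chip run, at 1 µM for 40 minutes at 37 °C. I'll fix unsqueezed cells, cells fresh from the outlet, and cells rested for ten minutes. Short tubing and immediate fixation are my priorities. I'll also fix stained cells in full-strength PBS and, while swollen, in half-strength PBS. All receive 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses.

After equal delays, I'll image cell equators on poly-L-lysine glass, fit two exponentials, take the component with most photons and inspect the maps. Unless the swollen control reads higher, a null result means nothing and I need quicker fixation or live imaging. That check matters because the approach has little validation across cell lines. My claim will be a relative shift between matched fixed groups, with no absolute tension attached.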